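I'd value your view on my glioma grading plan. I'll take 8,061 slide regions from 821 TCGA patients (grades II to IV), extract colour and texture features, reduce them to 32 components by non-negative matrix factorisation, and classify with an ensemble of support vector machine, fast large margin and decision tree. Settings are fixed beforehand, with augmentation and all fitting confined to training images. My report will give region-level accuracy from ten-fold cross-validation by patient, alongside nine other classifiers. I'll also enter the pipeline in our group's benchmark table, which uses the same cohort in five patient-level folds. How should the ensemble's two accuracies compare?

I'd expect them to be close, since both estimate how the same pipeline performs on unseen patients from the same cohort.

Could ten folds flatter it, with more training data and smaller test sets? Each model trains on about 739 patients, against 657 with five folds. That is only 12.5% more, and the learning curve would have to be very steep for it to matter, which is unlikely with hundreds of patients and 32 components. Testing on about 82 patients instead of 164 makes individual folds noisier, but every region is still tested once in each scheme, so the overall accuracy isn't inflated. Real flattery would need leakage or tuning on test results, and you have kept patients separate, fixed the settings and confined fitting and augmentation to training images.

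So the two accuracies should agree to roughly one or two percentage points. Ten-fold may be slightly higher, though the luck of the split could reverse that. Go ahead and give each figure, labelled with its fold scheme.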